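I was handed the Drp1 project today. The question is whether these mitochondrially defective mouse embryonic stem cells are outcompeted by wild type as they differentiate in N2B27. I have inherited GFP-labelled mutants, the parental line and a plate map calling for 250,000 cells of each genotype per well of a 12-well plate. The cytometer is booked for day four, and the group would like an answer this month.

Half a million cells per well is about 130,000/cm², which is crowded enough that I could miss real competition. These losers depend on ATF4, which rises when amino acids are short. Wild-type neighbours apparently boost their L-proline uptake, shutting ATF4 down. If a packed well uses up its proline, the mutants keep their protection, and I would wrongly report that they escape.

My main change will be to plate 40,000 of each genotype, or about 20,000 total cells/cm². I will bracket that with 20,000 and 80,000 of each, watching for poor growth at the sparse end. Monocultures get the same totals. Evidence for the density effect is thin and labs disagree, so I will keep the inherited density for comparison.

Every well gets the same volume of medium with about 0.2 mM proline, changed daily. I must not force the outcome with more, since an extra 0.5 mM causes apoptosis even in wild-type monocultures.

Competition starts around day three, so I need counts then as well as on day four. Expansion is final number over seeded number, and elimination is 1 − (mutant expansion in coculture / mutant expansion in monoculture). I will adopt the density where this peaks while monocultures stay healthy. If it is weak, I will try fewer cells first.

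Then I will check the mechanism. Day-three mutant ATF4 should be high alone and low in the mixture. Proline-free medium for 48 hours from day one should restore ATF4 and survival while differentiation continues, and half the normal proline should bring elimination back. Halofuginone should also rescue the mutants at 20 nM, though 10 nM might not.

Finally, depletion in crowded wells is only an inference. I will measure proline in their spent medium and see whether replacing what was consumed restores elimination.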